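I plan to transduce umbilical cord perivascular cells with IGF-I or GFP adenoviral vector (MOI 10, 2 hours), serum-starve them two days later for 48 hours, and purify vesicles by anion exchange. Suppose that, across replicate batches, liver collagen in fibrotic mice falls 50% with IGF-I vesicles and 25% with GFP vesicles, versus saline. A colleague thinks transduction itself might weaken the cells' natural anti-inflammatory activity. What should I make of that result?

My colleague's mechanism is plausible, since adenoviral entry can trigger innate signalling and change what cells secrete. But I need to ask which comparison it would affect. Both sets of cells get the same MOI, exposure, starvation and purification, so a general cost of transduction is present in both preparations. It could shrink both benefits relative to saline, but it wouldn't create the gap between them. And since GFP vesicles still lower collagen by 25%, transduction evidently leaves some antifibrotic activity intact.

Would that cost really cancel, though? Equal infectious doses can contain different numbers of total particles, and GFP is itself a foreign protein. To explain the gap, such differences would have to cut a natural 50% benefit in half in the GFP arm while sparing the IGF-I arm. At a modest MOI of 10, with the same backbone and comparable stocks and cell viability, that seems unlikely.

I also wonder about residual vector, because adenovirus binds anion exchangers, and only one of these vectors could make IGF-I in the liver. However, a replication-defective vector won't amplify in these cells, and the inoculum is removed and the medium replaced before collection. What remains should be orders of magnitude below the doses normally needed to transduce a mouse liver usefully.

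I'd therefore take the result at face value: IGF-I expression in the producer cells makes the preparation more antifibrotic than its matched vector control, adding about 25 percentage points of collagen reduction. That doesn't tell me whether the benefit comes from IGF-I inside vesicles, associated with them, or acting on the producer cells. My colleague's idea concerns the separate question of how either preparation compares with unmodified vesicles. I'd add an untransduced arm if I wanted to claim that, but the IGF-I versus GFP conclusion stands without it.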